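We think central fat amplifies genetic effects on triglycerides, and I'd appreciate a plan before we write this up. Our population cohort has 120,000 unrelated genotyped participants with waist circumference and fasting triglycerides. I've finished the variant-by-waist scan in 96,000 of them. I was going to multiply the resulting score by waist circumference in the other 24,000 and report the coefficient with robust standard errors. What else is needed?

That coefficient could tell you that waist modifies triglyceride genetics when triglycerides actually modify waist genetics. Under that reversal, the tape measurement carries a gene-by-triglyceride term, so your product partly contains its own outcome. Neither holding out participants nor using robust errors removes the bias.

Add an ordinary additive scan of waist in your discovery set. In the held-out group, build S_waist from it, plus S_add and S_int from your existing scan. Standardize traits and scores, and establish that S_waist predicts waist. Then test the product in:

triglycerides ~ S_add + waist + S_int + **S_int×S_waist** + covariates.

The tape measurement stays as a main effect only. Now run the mirror analysis, with fresh scans and triglycerides as the exposure, and adjust for testing twice.

If only your direction is significant and the mirror test was adequately powered, report directional evidence without a causal claim. If only measured waist gives a signal, call it unresolved, because the substitution sacrifices power. This strategy has mostly been examined in simulations, so try it on your genotypes with artificial null and one-way interactions.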